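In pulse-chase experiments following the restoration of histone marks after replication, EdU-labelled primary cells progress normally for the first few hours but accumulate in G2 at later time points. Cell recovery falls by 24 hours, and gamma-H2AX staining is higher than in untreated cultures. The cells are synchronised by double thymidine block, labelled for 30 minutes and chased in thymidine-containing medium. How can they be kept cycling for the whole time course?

The likeliest cause is EdU toxicity, since incorporated EdU provokes a damage response and delayed G2 arrest. Titrate down from the usual 10 µM to 1, 2 and 5 µM, and shorten the pulse to 10 to 15 minutes, using more cells to recover the yield.

The double thymidine block probably contributes, because it causes replication stress that primary cells tolerate poorly. I would drop it, as the pulse already marks a cohort of replicating cells. If synchrony is essential, release from contact inhibition, serum starvation or palbociclib instead. Also check that the chase contains only about 10 µM thymidine, since millimolar levels reimpose the block. Wash twice with warm medium, and return to normal medium after an hour or two.

To separate these causes, compare block alone, EdU alone, chase alone and the full treatment against untreated cells. Measure cell number, DNA content, EdU and gamma-H2AX at 8, 12 and 24 hours. Arrest confined to labelled cells in the EdU-only culture implicates EdU. Choose the highest dose at which labelled cells return to G1 on time, and confirm that it still gives a good capture.

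If no usable dose is tolerated, switch to BrdU with antibody capture, which is generally gentler. For global restoration without locus information, SILAC labelling of histones avoids nucleoside analogues altogether.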